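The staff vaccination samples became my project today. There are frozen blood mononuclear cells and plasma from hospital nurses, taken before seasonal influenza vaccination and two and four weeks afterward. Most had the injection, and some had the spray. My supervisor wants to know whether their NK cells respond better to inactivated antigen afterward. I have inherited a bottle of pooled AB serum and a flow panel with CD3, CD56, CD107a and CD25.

What will be driving those markers? The adults behind that bottle have met influenza, so their IgG will induce CD107a and CD25 even on my baseline cells, and later visits will hardly differ. I cannot treat CD25 as T cell help, either. It needs IgG and type I interferon, whereas blocking IL-2 has no detectable effect. So I need IFN-γ in the panel, and I need two experiments.

For the cellular question, I will batch-test the serum, put half through protein G Sepharose and sterile-filter it. An influenza ELISA should show a drop of roughly 95–98%. Each half goes into medium at 10%.

I will thaw each nurse's visits together, allow 4–6 hours of cytokine-free rest, and plate 200,000 cells per well in each medium, with or without antigen. Anti-CD107a goes in immediately, monensin and brefeldin A follow at 15 hours, and I harvest at 18. A weak pilot would call for 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only wells.

A response is the percentage positive minus its matched control. Later IFN-γ minus baseline in the same medium is my main result, and intact minus depleted gives IgG's share. I should not expect depletion to rescue the other markers. Perhaps half the nurses will rise at two weeks, and fewer at four.

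I must split by cytomegalovirus serostatus and CD57. Carriers gain little with antigen, so I will include 5 ng/ml IL-12 plus 50 ng/ml IL-18 to catch their enhancement.

For the antibody question, each nurse's baseline cells get their own pre-vaccination or two-week plasma, with split antigen for six hours, and I read CD107a. Injection can raise it, while the spray probably will not, so those groups stay apart. Then I will try four-week plasma, whole inactivated virus and 18 hours.

Other labs get mixed answers, even reduced CD107a, so I will assume no direction. I will also verify that depletion lowers CD107a and CD25 while preserving IFN-γ, and that anti-IL-2 lowers IFN-γ relative to isotype.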